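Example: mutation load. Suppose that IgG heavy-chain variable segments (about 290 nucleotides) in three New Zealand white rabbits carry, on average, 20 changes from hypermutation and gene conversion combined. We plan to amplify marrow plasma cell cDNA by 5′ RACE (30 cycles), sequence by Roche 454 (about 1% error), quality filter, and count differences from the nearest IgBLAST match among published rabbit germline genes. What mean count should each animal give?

I start with 20 real changes per segment and follow them to the final count. Marrow plasma cells supply abundant IgG message, and 5′ RACE avoids V-specific primers, so divergent sequences should not be selectively left behind. Large clones carry extra weight, but that has no obvious direction. Thirty PCR cycles add roughly one substitution at most, and less with a proofreading enzyme. Sequencing at 1% adds about three errors per 290 bases, but many are homopolymer indels that filtering removes, so I expect perhaps one or two technical changes to survive.

Next, each read is compared with its nearest published gene, which need not be its ancestor. A heavily converted sequence can match its donor better than the gene originally rearranged, hiding some real changes. Conversion usually replaces only part of the segment, so I expect a modest loss on average.

The opposite error worries me more. New Zealand whites are outbred, their heavy-chain haplotypes differ substantially, and the published germline set is incomplete. If a gene or allele is missing, IgBLAST silently picks a relative, and every inherited difference becomes a mutation. The main VH1 allotypes are published, which limits the damage, but other expressed genes and variants may not be. A reference just 3–5% away adds roughly 9–15 changes per affected read. That raises the mean by two or three if a fifth of reads are affected, and by ten or so if the dominant allele is missing. Quality filtering cannot remove these differences because the bases are correct.

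I would therefore expect counts above 20, roughly in the low to middle twenties, and possibly 30 or more in a poorly represented animal. The three rabbits could differ despite identical true loads, and their exact means cannot be predicted without their germlines. I would look for substitutions shared across unrelated CDR3 lineages, confirm candidate alleles in nonlymphoid DNA, and recount against each rabbit's own gene set.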